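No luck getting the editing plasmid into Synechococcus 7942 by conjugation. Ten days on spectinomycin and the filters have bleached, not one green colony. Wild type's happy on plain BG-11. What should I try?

My first suspect is selecting too early or under too much light. Mate for 24 to 48 hours in dim light on BG-11 with 5% LB and no antibiotic, then move the filters to selection and keep the light low for another few days. Background bleaching is normal, so give the current plates another week.

Next, check that your donors supply the conjugative plasmid and any helper your vector needs, typically pRL443 and pRL623, and wash off their antibiotics.

If the plasmid carries Cas9, toxicity is also a strong possibility. Run a known-good spectinomycin vector and a guide-free version alongside. If everything fails, fix the mating or selection. If only the known-good vector works, try Cas12a. If both controls work, change the guide and check the repair template. For a marked edit, natural transformation is an easy fallback.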